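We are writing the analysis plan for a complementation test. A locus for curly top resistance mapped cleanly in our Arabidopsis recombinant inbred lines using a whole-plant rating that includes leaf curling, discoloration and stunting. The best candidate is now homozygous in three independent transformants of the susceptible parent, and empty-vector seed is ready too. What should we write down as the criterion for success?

The customary choice is to keep the mapping rating and demand plants nearly as healthy as the resistant parent, but that can reject a working gene. By itself, a gene may remove nine tenths of the virus and one symptom while another symptom keeps the rating high.

Write this criterion instead: independent transformants must reproducibly have less viral DNA than empty-vector plants and a reduction in at least one individually scored symptom.

To apply it, grade curling, discoloration and stunting on three separate scales from 1 (none) to 5 (severe throughout), without ever merging them. Work blind, beside mocks of each genotype, on several dates through about four weeks. Compare each symptom with controls by Mann–Whitney test with Holm correction. Express young-leaf qPCR results as control load over transformant load.

Support for this pattern comes from a single system, so use the first run to learn which symptom follows load, and commit to it for the second. State that unaffected symptoms will be reported as incomplete protection, and relief without reduced virus as possible tolerance.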